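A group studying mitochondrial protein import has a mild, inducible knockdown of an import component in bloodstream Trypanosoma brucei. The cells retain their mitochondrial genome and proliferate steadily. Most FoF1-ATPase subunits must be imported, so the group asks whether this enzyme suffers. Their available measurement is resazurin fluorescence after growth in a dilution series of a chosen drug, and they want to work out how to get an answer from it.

Fluorescence reflects viable cells, whose survival requires a membrane potential. The ADP/ATP carrier imports ATP, and the ATPase hydrolyzes it to sustain that potential. With enzyme in excess, partial loss is invisible until a drug strains this chain.

Either step can be inhibited. Oligomycin attacks the enzyme, yet major depletion moves its EC50 only about twofold. Carboxyatractyloside attacks the carrier and can move it by tens of fold. Depleted cells plausibly tolerate restricted supply badly, but that explanation is unproven and the evidence is narrow. Check both drugs on a known subunit knockdown.

Dividing background-corrected fluorescence by each culture's drug-free signal removes baseline differences. Fitting those curves gives S = EC50(uninduced)/EC50(induced), in which absolute potency cancels. Detection therefore depends on log S relative to its scatter in parental cells. At equal scatter, a tenfold shift provides over three times the signal of a twofold shift, which favors carboxyatractyloside despite its possibly millimolar doses. Ten threefold-spaced concentrations accommodate both curves.

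Impaired import could also deplete the carrier, so confirm with carrier blots and native FoF1 immunoblots.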